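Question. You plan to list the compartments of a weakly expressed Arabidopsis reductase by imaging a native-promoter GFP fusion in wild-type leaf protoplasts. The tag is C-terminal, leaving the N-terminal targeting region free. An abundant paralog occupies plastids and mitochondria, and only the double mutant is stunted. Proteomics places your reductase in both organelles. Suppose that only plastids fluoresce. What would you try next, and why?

Model answer. The usual suspect is a tag covering the targeting signal, but this tag is at the opposite end.

More significant is that a scarce protein is being observed alongside a plentiful relative that can do its job. In that arrangement, the scarce partner can be undetectable in one of its locations, even with more sensitive imaging. The mechanism is unknown, and the evidence comes from a single paralog pair.

Here the reductase is the scarce partner, and mitochondria are the location in doubt. Calling it plastid-only could omit a real compartment and wrongly dismiss the proteomics as contamination.

I would therefore change the genetic background. I would transfect the same fusion into wild type and a verified, healthy paralog knockout in parallel, and separately give wild type a UBIQUITIN10-driven version. After about 24 hours I would image with matched settings, exposing for mitochondria and judging marker overlap in single optical sections. Mitochondrial signal in both the knockout and the strong-promoter sample would support targeting there. Signal with the strong promoter alone would be weaker evidence, since it could be mistargeting.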